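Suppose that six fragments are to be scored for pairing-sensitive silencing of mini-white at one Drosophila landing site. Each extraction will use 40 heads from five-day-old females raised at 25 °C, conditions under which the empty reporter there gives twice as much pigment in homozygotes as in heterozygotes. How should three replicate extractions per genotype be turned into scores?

Eyes darken with age, but these flies are all equally old. A subtler issue is scoring against a set proportion, since a mistaken premise reappears as a biased estimate. In neutron scattering, assuming a simple oil-water boundary can inflate its calculated area, probably because a layer has been overlooked.

For such a bias to arise, the premise must be false. It often is with mini-white, which can far more than double unaided, so that silencing goes unseen. Here, however, doubling is the known behaviour of this reporter at this site under these conditions.

Proceed with the ordinary calculation. Average each genotype's replicates, form the heterozygote/homozygote ratio, and divide by the empty reporter's ratio of 0.5. Report the pigment values and propagated uncertainties, and call scores clearly above 1 silencing.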